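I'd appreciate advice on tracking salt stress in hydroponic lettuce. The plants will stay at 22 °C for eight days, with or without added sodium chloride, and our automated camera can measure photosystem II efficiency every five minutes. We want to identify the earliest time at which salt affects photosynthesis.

Begin with one daytime measurement per hour, and test any faster schedule before depending on it. Each efficiency reading involves a saturating flash. Early evidence from cold-treated Arabidopsis suggests substantial inhibition when these measurements come less than an hour apart. Whether warm lettuce responds similarly is an open question, so check that your apparent onset of salt stress doesn't depend on the camera.

1. Within both the salted and unsalted treatments, assign matched plants to hourly imaging or to no daytime flashes or dark periods. Add a five-minute group if you need that resolution.
2. Grow all groups at once under the same light and temperature, because readings vary from run to run.
3. Measure predawn Fv/Fm daily in all plants, then growth and ΦPSII at the end.
4. Compare each imaged group with its spared partners.

If even hourly plants lag, a longer interval is the first thing to try, followed by another comparison. Choose five minutes only if that group shows no penalty, with or without salt.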